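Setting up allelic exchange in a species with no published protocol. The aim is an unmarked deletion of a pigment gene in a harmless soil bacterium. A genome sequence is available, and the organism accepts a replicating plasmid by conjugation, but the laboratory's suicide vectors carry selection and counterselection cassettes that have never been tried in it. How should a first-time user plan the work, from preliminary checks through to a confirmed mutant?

Test both cassettes before building anything, because counterselection is the step most likely to fail. Find an antibiotic dose that suppresses a dense wild-type inoculum, then check the cassettes on your replicating plasmid. Set plate and broth doses separately. If the resistance cassette fails, try finer dose steps and a related drug it covers, such as carbenicillin for ampicillin, since the usable range can be narrow and vary with drug and medium. For sacB, try 5 to 10% sucrose in salt-free medium, looking for at least thousandfold killing relative to empty vector. If that fails, try mutant pheS with 4-chlorophenylalanine, or I-SceI cleavage.

- Join flanks of about 1 kb around an in-frame deletion, keeping a few codons at each end to protect neighbouring genes. Sequence the insert.
- Conjugate using your working protocol, scaled up about tenfold because integration is rare. A DAP-auxotrophic donor is easy to remove. Include recipient-only and empty suicide vector controls.
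- Restreak resistant colonies and confirm integration by junction PCR. Freeze two independent integrants.
- Grow these without antibiotic for ten to twenty generations, then plate dilutions on counterselection medium.
- Patch about fifty colonies with and without antibiotic. Sensitive ones should include deletions and wild-type revertants, while resistant ones have usually escaped counterselection.
- Confirm with primers outside both flanks, sequence the product, and check that an internal PCR is negative.

Colour gives you a useful fallback, since pale colonies can be spotted among thousands even without counterselection. Allow four to six weeks, and finish by restoring pigment with the gene on your replicating plasmid.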